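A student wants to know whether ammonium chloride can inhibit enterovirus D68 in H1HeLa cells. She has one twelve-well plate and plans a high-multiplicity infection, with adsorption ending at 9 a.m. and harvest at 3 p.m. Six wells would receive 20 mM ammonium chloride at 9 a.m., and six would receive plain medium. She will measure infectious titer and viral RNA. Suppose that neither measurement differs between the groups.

Question 1. Could she conclude that the drug cannot lower yield?

Answer. No. She could conclude only that yield is normal when treatment runs from the end of adsorption. On that schedule, 20 mM ammonium chloride holds this virus back by about an hour in H1HeLa cells, but final titer and RNA are normal. The same concentration first added three hours after adsorption sharply lowers titer and reduces RNA. Six replicates and two readouts cannot detect a dependence on timing when every treated well is dosed at 9 a.m.

Question 2. How should she use her twelve wells instead?

Answer. She should infect them all together and divide them into four groups of three. The first gets 20 mM drug at 9 a.m., and the second gets drug-free medium at that time. The other two start in plain medium. At noon, the third is changed into 20 mM drug and the fourth into fresh drug-free medium. Once added, the drug stays on. She harvests all wells at 3 p.m. and compares the first group with the second, and the third with the fourth.

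Noon is the important choice. Exponential growth runs from about two to four hours after adsorption, or 11 a.m. to 1 p.m., and she should aim for its middle. Dosing at 1 or 2 p.m. has no clear effect on viral RNA, so merely adding the drug late could miss the effect.

Question 3. If titer falls much further after the noon addition, what should she write?

Answer. The larger fall shows that the schedule matters. Timing alone neither proves that the virus needs low pH nor identifies the step affected. The drug also reduces viral protein synthesis when added mid-cycle, for example, so a lack of new capsids need not indicate failed assembly. She should state each result with its addition time and conclude that the cycle contains a window of sensitivity to ammonium chloride.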